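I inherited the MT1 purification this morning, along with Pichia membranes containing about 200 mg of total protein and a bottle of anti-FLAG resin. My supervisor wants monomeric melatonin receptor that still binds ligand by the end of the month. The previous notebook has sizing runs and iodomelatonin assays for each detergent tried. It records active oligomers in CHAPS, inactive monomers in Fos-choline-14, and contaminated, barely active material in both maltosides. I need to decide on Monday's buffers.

Each of the first two detergents does half the job, so I should blend them. My instinct is to be generous with CHAPS and wean the receptor off Fos-choline-14, but a severalfold CHAPS excess would just give me oligomers again. Nor do I need the 0.5% at which CHAPS forms its own micelles, since Fos-choline-14 micelles will be there.

I will extract at 2 mg/mL protein with 0.25% Fos-choline-14, 0.1% CHAPS and 1 mM PMSF, allow five minutes at room temperature, and spin for 45 minutes at 100,000 × g. Both columns get 0.1% of each detergent. Equal weights is as low as I take Fos-choline-14.

My buffer throughout is 50 mM HEPES pH 7.4, 500 mM NaCl and 1 µM D600, plus cholesteryl hemisuccinate at a tenth of the detergent weight.

I can hope for 300–400 µg, with roughly a tenth apparently active. Few mixtures have been explored, so I will verify the monomer pool by saturation binding and negative-stain sizing. Any adjustment will be to CHAPS alone, keeping the minimum that protects binding.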